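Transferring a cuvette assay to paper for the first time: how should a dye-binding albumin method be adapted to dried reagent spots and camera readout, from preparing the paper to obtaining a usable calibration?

Keep the dye, but concentrate it for paper's short optical path and retune the buffer, since a cuvette recipe's pH can be too acidic on paper. For bromocresol green, I'd start here:

- Prepare 2.5 mM dye in 10 mM citrate, pH 5, with 20% ethanol. Try pH 4 and 6 alongside, choosing by slope, linear range and detection limit even if blanks dry green.
- Spot 3 µL onto 6 mm Whatman No. 1 discs, dry for an hour and store dark with desiccant.
- Add 3 µL of albumin standard in triplicate, trying 0, 100, 250, 500, 750 and 1000 mg/L in a matrix resembling your samples.
- Photograph at 15 minutes in a light box, with exposure and white balance locked and bare paper below 255.
- Measure each centre's mean red intensity in ImageJ and plot log10(blank/sample) against concentration.

If it bends, fit a saturation curve. Verify with an independently prepared control and spiked samples. Buffered samples may need more citrate, but excess flattens the response. If sensitivity is poor, try 5 mM tetrabromophenol blue with 100 mM citrate at pH 4, dried separately.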